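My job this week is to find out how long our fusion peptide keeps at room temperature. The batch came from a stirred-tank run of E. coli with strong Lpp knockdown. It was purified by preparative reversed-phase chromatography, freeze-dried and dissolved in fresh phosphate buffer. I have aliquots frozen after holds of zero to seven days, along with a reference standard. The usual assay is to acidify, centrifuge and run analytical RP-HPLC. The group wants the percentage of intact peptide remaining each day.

A hasty answer could overstate stability by counting altered peptide as intact. That would be easy to do if I saw the strain's name and switched to gel densitometry, since oxidized or deamidated forms can run in the same band as the parent.

There is a real reason to prefer a gel for crude reactor supernatant from this strain. Strong Lpp depletion causes vesicle shedding, and peptide probably enclosed in those vesicles can escape detection after acid treatment. For that material, I would dissolve whole supernatant in SDS and check HPLC against a Tricine gel.

My aliquots, however, contain peptide that has already been purified by reversed-phase chromatography and redissolved in clean buffer. There are no vesicles to open, and the reference standard is in the same free state as the sample. The usual HPLC assay is appropriate and more precise, so I will proceed with it.

1. I will thaw replicate aliquots together, mix them and note any cloudiness.
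2. I will acidify and centrifuge them identically, recording the dilution.
3. I will prepare standards in the same buffer, covering the expected range, and include a blank. A spiked aliquot is a meaningful recovery check here.
4. I will inject the samples in mixed order, repeating a standard periodically to detect drift.
5. I will integrate the parent peak separately from any new peaks, checking that the gradient resolves them, and convert its area to a concentration corrected for dilution.
6. I will calculate the percentage remaining as 100 times the concentration on a given day divided by the concentration on day zero.

I will plot those percentages with their replicate spread and report when they fall below the group's acceptance limit. If the parent declines without new peaks appearing, I will check for precipitation or adsorption to the tubes before calling the loss degradation.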